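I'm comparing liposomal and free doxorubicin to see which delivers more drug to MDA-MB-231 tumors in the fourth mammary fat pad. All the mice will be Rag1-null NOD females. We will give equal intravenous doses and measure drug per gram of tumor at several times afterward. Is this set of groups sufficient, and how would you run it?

Yes, the fat pad alone is reasonable. A second site matters when you compare hosts, because the effect of a strain or stromal gene on this line can be detectable in only the flank or only the fat pad. Your animals are all one host type and your comparison is between formulations, so there is no host difference to miss.

Implant age-matched mice from one cell preparation using a consistent procedure. When tumors reach a preset size range, randomize to formulation and collection time, balancing tumor size across groups. Dose by doxorubicin content.

At each collection, take plasma and perfuse the animal so that drug remaining in blood vessels does not inflate the tumor measurement. Confirm that the tumor lies in the fat pad, then excise and weigh it. Measure doxorubicin with an assay whose extraction recovery you have checked for both formulations.

Compare concentrations and areas under the concentration-time curves, with confidence intervals, and describe them as total drug in mammary tumors. Go ahead with the groups you have planned.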